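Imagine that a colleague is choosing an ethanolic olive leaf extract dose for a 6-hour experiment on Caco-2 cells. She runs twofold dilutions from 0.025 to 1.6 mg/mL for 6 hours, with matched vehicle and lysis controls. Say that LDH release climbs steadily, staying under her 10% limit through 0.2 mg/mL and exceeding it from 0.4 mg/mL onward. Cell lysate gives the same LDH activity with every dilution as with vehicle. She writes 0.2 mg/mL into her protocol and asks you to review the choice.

Her choice is sound. Picking the highest dose that passes becomes misleading when leakage rises and then falls again, so that an apparently harmless concentration sits above damaging ones. Her curve rises throughout, and she measured it at the exposure time she will use. The unchanged lysate activity also shows that the extract is not masking released enzyme. The highest tolerated dose is therefore simply the last step before the first failure, which is the one she picked. Approve the protocol as written and let her proceed at 0.2 mg/mL.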